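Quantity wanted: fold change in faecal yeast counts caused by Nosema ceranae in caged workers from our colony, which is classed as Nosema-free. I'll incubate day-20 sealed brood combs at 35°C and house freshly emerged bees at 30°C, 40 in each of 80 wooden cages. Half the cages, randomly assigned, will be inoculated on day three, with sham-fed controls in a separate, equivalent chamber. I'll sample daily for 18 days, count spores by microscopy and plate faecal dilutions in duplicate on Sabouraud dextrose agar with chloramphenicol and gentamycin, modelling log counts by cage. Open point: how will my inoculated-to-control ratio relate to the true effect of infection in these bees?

I first wonder whether the controls will stay uninfected. A colony classed as Nosema-free can carry a few spores, and emerging bees could swallow them while chewing out of the comb. One infected bee can produce millions of spores within roughly ten days, against an infectious dose of roughly thousands, so there is time for spread within a cage. Still, incubator emergence from a negative colony, followed by separate housing, leaves little exposure. Even if four of the 40 control cages were fully infected throughout, a true tenfold effect would fall only to about eightfold on a log analysis. Erasing it would take widespread infection, which the daily spore counts would reveal.

Next I ask whether there will be enough yeast to count. These bees miss contact with older nestmates, but can pick up yeasts from the comb, food and cages, and have days of sugar feeding in which to grow them. If a faecal sample goes into 1 mL and 100 µL is plated, one colony represents about ten viable cells. The earliest samples may fall below that, so I would treat them as below detection and avoid forming ratios from them. Loads of a few hundred or more are countable, the antibiotics spare yeasts, and Nosema cannot grow on the agar.

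I also check whether the bees run out. One per cage daily uses 18 of 40, whereas two uses 36 and leaves little allowance for infection-related deaths. With 40 cages per arm, the lighter sampling is ample.

I therefore expect the ratio to be a fair estimate of the effect of infection in these caged bees, without substantial systematic bias. I would back-transform the log difference and report it as a geometric mean fold change by day, alongside the spore counts. Infection takes roughly a week or more to build, so pooling all days would dilute the effect of established infection, and the final days will describe the surviving bees.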